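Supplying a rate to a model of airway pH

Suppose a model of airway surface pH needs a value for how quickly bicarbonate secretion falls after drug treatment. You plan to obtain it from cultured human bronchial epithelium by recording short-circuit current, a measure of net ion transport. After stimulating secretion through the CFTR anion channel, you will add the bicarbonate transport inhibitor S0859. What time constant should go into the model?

In these cultures, S0859 briefly raises current before modestly lowering it. A fit starting at addition blends both responses, passing any distortion into your pH predictions.

Time the rise in matched, CFTR-blocked cultures against solvent controls, then try fitting only the later decline. Subtracting the blocked trace is an option only if it returns to baseline, since a lasting drop is real inhibition.

Neither adjustment is validated for kinetics, so refit from a later start. If the time constant holds and most of the decline follows the rise, use it as an apparent value that includes drug access. Otherwise, give the model only plateau inhibition.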